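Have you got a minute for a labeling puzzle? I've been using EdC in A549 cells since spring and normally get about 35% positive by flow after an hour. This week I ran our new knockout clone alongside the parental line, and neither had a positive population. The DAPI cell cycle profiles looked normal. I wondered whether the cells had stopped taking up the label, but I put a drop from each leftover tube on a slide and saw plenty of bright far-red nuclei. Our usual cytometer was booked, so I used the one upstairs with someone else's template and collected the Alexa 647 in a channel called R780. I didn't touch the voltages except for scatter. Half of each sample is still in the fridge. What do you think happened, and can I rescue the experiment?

You almost certainly collected in the wrong channel, and the samples should be fine. R780 normally means the red laser's 780/60 filter for APC-Cy7, which catches only the tail of Alexa 647 emission. Your bright nuclei show that labeling worked.

- Rerun the refrigerated halves in the APC channel, usually called R660 or R670. Fixed, clicked cells keep for days in the dark.
- Set the voltage with a little parental sample, keeping both populations on scale, and include a no-EdC control if you have one.
- Filter, gate singlets and plot Alexa 647 against DAPI. The parental line should show its usual horseshoe near 35%.

Check your original files first, in case the template also recorded APC.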